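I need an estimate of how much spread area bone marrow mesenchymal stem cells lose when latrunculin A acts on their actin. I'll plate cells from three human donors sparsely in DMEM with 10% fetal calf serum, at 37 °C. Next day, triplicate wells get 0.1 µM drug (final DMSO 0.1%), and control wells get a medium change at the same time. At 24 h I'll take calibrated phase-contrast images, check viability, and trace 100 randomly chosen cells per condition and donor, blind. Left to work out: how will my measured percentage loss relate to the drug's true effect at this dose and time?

I'll start with what differs between the wells. Both get fresh medium at the same time, so the serum stimulus, brief cooling and fluid shear are shared. Only the treated wells get DMSO, which can alter membranes, actin and differentiation. Those effects generally need concentrations approaching 1% or more, though. At 0.1% for a day, I would expect an area change of a few percent at most. That would matter only if the drug's effect were itself tiny, and 0.1 µM latrunculin A is in the range where actin assembly is appreciably disturbed.

Next I think about the serum and plastic. They may bind some drug, and the cells may partly adapt over 24 hours. That could make the loss smaller than in a short, serum-free exposure, but it is part of the true effect of this nominal dose under these conditions.

Finally, I consider which cells get traced. If the most affected ones detached, the survivors would understate the loss. This modest dose is more likely to leave cells retracted but attached, and the viability check helps exclude substantial killing. Sparse plating keeps outlines separate, and live imaging avoids fixation shrinkage and losses during staining washes.

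I expect the measured percentage loss to approximate the true effect at this dose and time, with no substantial bias in either direction. I would calculate 100 × (1 − treated mean area/control mean area) for each donor and summarize those three values. Adding 0.1% DMSO to the controls would be tidy, but is unlikely to move the estimate.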